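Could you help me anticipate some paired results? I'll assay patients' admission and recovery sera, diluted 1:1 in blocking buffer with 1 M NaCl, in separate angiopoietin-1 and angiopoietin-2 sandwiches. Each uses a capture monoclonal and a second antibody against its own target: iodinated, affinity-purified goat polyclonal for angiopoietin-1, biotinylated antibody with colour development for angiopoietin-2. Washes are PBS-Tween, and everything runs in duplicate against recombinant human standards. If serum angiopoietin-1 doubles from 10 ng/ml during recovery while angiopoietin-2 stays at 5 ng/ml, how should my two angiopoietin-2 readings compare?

Colour in the angiopoietin-2 assay reflects the amount of biotinylated antibody retained after washing. To generate a specific signal, a molecule must be held by the capture monoclonal and also recognised by the detection antibody. The iodinated goat polyclonal belongs to the separate angiopoietin-1 assay, so any breadth in its recognition cannot add colour here.

The two angiopoietins share roughly 60% of their sequence, so angiopoietin-1 could conceivably contribute. It would, however, have to pass both recognition steps, including a monoclonal directed against the other protein. With an overall cross-reactivity of 1%, the readings would be about 5.1 and 5.2 ng/ml, a difference within ordinary assay scatter. Producing a rise of 1 ng/ml would take about 10% cross-reactivity, which is unlikely for a target-specific sandwich. If the serum contained no angiopoietin-2, the expected result would be close to blank at either angiopoietin-1 concentration.

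Signal could instead be hidden if angiopoietin-1 occupied the capture sites, or if serum binding partners such as soluble Tie2 masked the target. After dilution, angiopoietin-1 is only 5 to 10 ng/ml, roughly 0.1 nM in monomer terms, which is far too little for a weakly binding competitor to fill a normally coated well. The added salt, about 0.5 M after mixing, discourages weak electrostatic binding while generally preserving strong antibody binding. Any remaining effect on recovery should be similar in both sera, since nothing described suggests a change in binding partners.

The two angiopoietin-2 readings should therefore be essentially equal, each about 5 ng/ml after correction for the twofold dilution, or 2.5 ng/ml in the well. Angiopoietin-1 should rise from about 10 to 20 ng/ml, so the angiopoietin-2 to angiopoietin-1 ratio should fall from about 0.5 to 0.25.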